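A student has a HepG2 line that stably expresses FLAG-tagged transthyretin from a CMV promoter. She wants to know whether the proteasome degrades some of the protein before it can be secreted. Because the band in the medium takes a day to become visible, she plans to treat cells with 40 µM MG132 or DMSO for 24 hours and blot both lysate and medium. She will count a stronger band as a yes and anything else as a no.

**1. Could the band weaken even if the protein is a proteasome substrate?**

Yes. A constitutive promoter does not protect the transcript from MG132. After long, high-dose treatment, the mRNA can fall, and protein can drop severalfold in both cells and medium. At steady state, cellular protein is roughly P = t × m / (d + s), where m is mRNA abundance and t, d and s are the translation, degradation and secretion rate constants. When secretion dominates, lowering d adds little, while halving m halves P.

**2. What should she do before reading the blot?**

Above all, she should measure transgene mRNA in every blotted condition. She needs DNase treatment and controls without reverse transcriptase, since construct DNA also amplifies, and reference genes that stay stable at equal RNA input. The fold change is 2^(−ΔΔCt), where ΔCt is transgene Ct minus reference Ct and ΔΔCt is treated ΔCt minus vehicle ΔCt.

She should first pilot 1–10 µM for 2–8 hours against matched DMSO, choosing the mildest treatment that accumulates polyubiquitin while preserving viability and transgene mRNA. Concentrating the medium is better than extending exposure. Quantifying lysate, medium and insoluble pellet will separate loss from redistribution.

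**3. What follows if protein and mRNA both fall?**

The blot then neither establishes nor excludes proteasomal degradation. She should measure turnover with a short chase and repeat it with epoxomicin. Slower loss with both inhibitors in viable cells supports a proteasomal route.

She should also express an unrelated reporter from the same vector. If its mRNA falls too, a promoter-level or global effect is likely. Blaming NF-κB would require examining IκBα and nuclear p65, since NF-κB mRNA does not report activity.

Evidence for the reversal is narrow, and toxicity has not been excluded. MG132 raises CMV-driven expression in some systems, so these precautions depend on measuring the direction in her own cells.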